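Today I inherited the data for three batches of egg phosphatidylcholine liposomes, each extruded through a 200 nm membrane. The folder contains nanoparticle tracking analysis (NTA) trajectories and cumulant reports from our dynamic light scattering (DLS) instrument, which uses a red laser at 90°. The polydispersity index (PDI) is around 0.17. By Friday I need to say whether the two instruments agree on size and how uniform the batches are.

Most people would begin by converting the NTA counts to intensity with the thin-shell scattering weight. I will leave them as counts, because conversion typically puts the relative variance about 40% below the PDI and does little to reconcile the means. My batches could slip under the 0.1 monodispersity cutoff through arithmetic alone. The likely cause is that the weight peaks near 225 nm and disappears near 350 nm, muting both tails.

I need an iterative maximum-likelihood distribution, since sizing tracks directly exaggerates width. I will start flat and iterate until chi-squared for the mean squared displacement histogram changes by under 1%.

From the number fractions pᵢ and diameters dᵢ, I will calculate m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m². I expect m to match the DLS diameter or fall up to 20% below it, and RV usually to be within 0.05 of PDI. Much larger gaps would send me to bead controls and an aggregate check.

Friday's report will judge uniformity from both measures across replicates, with weightings labelled. Agreement will not prove the true width.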